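Living cells bring their recent circumstances with them into an experiment. Human natural killer cells given cytokines until harvest can cause weight loss in irradiated mice engineered to support them. Washing doesn't prevent this, probably because the activation persists within the cells.

Likewise, diatoms grown with a little bacterial broth give more colonies after DNA transfer than equal numbers grown without it, possibly because their physiology has changed. In each case, preparation reaches into the result.

**Exercise**

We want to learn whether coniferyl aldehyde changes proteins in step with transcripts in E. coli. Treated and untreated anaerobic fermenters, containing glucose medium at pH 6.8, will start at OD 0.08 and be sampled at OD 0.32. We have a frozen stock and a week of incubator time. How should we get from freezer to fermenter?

**Solution**

Little growth separates preparation from measurement, so the prepared state may survive. The seed culture corresponds to the cytokine culture or broth plate, although what persists here is stable protein. It supplies a quarter of the sampled biomass, whereas mRNA is renewed within minutes.

Ordinary overnights bring a peculiar risk. Treated cells can clear the aldehyde and relax, while untreated cells accumulate acetaldehyde and induce the same detoxification genes, sometimes more strongly. Protein induction would be understated and regulation wrongly inferred.

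At two doublings, therefore, a transcript increase with no protein increase may come from protein handed down to the control. Support is circumstantial, but matched overnights offer no guarantee, nor does a lack of typical stationary-phase genes. Revive the stock, then keep precultures exponential by dilution into their respective fresh media. Allow log2[(C − 1)/0.1] doublings, where C is the control's initial protein level relative to steady growth, or about eight for C = 20. Save both inocula and measure any discordant proteins in each.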